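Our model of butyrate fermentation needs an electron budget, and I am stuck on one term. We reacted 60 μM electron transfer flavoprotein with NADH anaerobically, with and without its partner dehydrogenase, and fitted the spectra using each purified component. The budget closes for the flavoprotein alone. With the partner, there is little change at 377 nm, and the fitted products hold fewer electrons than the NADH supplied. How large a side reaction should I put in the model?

The usual approach assigns whatever the fit cannot find to a side reaction, but that turns any undercounted semiquinone into an imaginary leak. A docked partner can depress the radical's absorbance while promoting its formation, and separate-component references cannot capture that. The concentration missed is ΔA/(Δε × path length). At 6 mM⁻¹ cm⁻¹ over 1 cm, a loss of 0.05 removes about 8 μM from your budget.

Settle the radical term by electron paramagnetic resonance (EPR) before changing the model.

1. Generate a semiquinone stock by anaerobic dithionite titration, stopping at the 377 nm maximum.

2. Combine it with dehydrogenase at your assay concentrations, adding no extra reductant. Subtract the dilution-adjusted spectra of both components, and follow the change by stopped flow. A prompt loss without dehydrogenase reduction suggests an optical effect of binding. Verify by EPR that the radicals remain.

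3. Build a curve of double integral against concentration from frozen 5–80 μM standards, using the same nonsaturating conditions throughout. If the stock is incompletely converted, calibrate with an independent spin standard.

4. Quantify matched frozen endpoints from both reactions. These counts matter most. Account for any resting-protein signal, and reject features far narrower than 13–15 G.

5. Compare with decay of the 650 nm charge-transfer band. Expect radical concentration to equal 2 × fractional decay × 60 μM only if all the protein forms the complex and each decay produces two semiquinones. Electron transfer to the dehydrogenase or another acceptor changes this relation.

Now calculate missing electrons as 2 × NADH consumed − semiquinone − 2 × hydroquinone − electrons in other known acceptors. Use the EPR value for semiquinone, and recheck the other fitted terms if their spectra change on mixing. Add a side reaction only for a remainder beyond experimental error.

Support for this masking comes from one protein pair, and it may not explain your entire gap. If mixing leaves all relevant spectra additive, your original fit stands. The endpoint counts constrain your model's yields but supply no rate constants.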